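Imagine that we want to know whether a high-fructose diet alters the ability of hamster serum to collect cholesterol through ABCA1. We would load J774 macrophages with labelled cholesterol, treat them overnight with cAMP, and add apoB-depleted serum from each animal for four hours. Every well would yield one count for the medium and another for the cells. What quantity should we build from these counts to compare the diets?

Begin with the fraction released, E = 100 × medium counts / (medium + cell counts). Some label escapes without any acceptor, so subtract a serum-free blank given the same pretreatment.

Serum draws cholesterol out by several routes even from unstimulated cells. Call this corrected total U. Stimulation induces ABCA1 and adds an amount D, giving T = U + D. Measuring T alone leaves two unknowns, and equal values of T can conceal unequal values of D.

With C57BL/6 mouse serum, D is at most two percentage points and about a fifth of T or less. Hamster serum needs its own measurement, and the extra wells are cheap. Run each sample in triplicate with and without cAMP to obtain D = T − U. Include lipid-free apoA-I both ways, expecting a severalfold rise if induction worked.

Independent variances add, so the standard error of D is sqrt(s1²/n1 + s2²/n2), with each s a standard deviation, each n a well count, and another such term for each blank. Noise can push D below zero, and discarding those values would inflate the mean.

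Compare diets on D as the ABCA1 proxy, with hamsters as replicates, and report T and U alongside it.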